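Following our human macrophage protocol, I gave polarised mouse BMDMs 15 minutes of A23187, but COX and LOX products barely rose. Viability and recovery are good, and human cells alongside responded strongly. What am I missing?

Most likely it's the stimulus. Brief A23187 can be a weak trigger in polarised mouse BMDMs, even when it works well in human or peritoneal macrophages. Your human response largely clears the ionophore and assay, provided both had the same buffer.

Try Staphylococcus aureus-conditioned medium, which can give substantially more COX and LOX products. Obtain one sterile-filtered batch and use it at 1% v/v for 3 hours at 37°C in PBS with 1 mM calcium chloride. Include 1% uninoculated broth as vehicle and a cell-free blank, and recheck viability. Its advantage varies between labs and may partly reflect the longer incubation, so check it alongside ionophore.

For COX products, polarisation timing matters too. After 24 to 48 hours of LPS/IFN-γ, much of the prostanoid output is already in the medium you discard, while unprimed and IL-4 cells have little COX-2. Assay the polarisation medium, and try priming fresh cells with 100 ng/mL LPS for 3 to 4 hours before ionophore. Mouse M1 cells also make far more nitric oxide than human ones, which can inhibit 5-LOX. If that group is particularly poor, try including the iNOS inhibitor 1400W during polarisation. IL-4 also doesn't give BMDMs the abundant 15-LOX found in human M2 cells.

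If you need rapid calcium-driven synthesis, keep ionophore. Use 1 to 2 million cells in 1 mL of serum-free buffer with about 1 mM calcium, since albumin binds both ionophore and fatty acid. Compare 1, 2.5 and 5 µM A23187 at 15 and 30 minutes.

To separate these, give unprimed, briefly primed and polarised cells matched vehicles, conditioned medium, ionophore, or ionophore plus 10 µM arachidonic acid. Include a cell-free arachidonic acid control, because it oxidises to HETEs by itself. If added substrate restores the products, release is limiting. If nothing does, suspect low enzyme abundance or activity, and blot for COX-1, COX-2, 5-LOX and FLAP. Check the absolute amounts too, because high vehicle values after washing can hide a response.

If output stays low, try zymosan at 100 µg/mL for 1 to 2 hours, or switch to resident peritoneal macrophages, which are rich in 5-LOX and 12/15-LOX. Make sure your panel includes PGD2, LTC4 and 12-HETE, since markers chosen for human cells can miss major mouse products.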